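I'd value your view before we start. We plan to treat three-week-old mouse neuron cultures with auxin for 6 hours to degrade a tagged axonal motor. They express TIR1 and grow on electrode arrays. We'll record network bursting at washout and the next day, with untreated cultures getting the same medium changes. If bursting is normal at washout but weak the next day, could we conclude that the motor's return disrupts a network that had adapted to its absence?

That reading dates the cause by when the symptom appears, although many steps separate your target from your measurement. A system can keep working for some time after losing a component, perhaps on existing stocks. Removing a degrader also only stops the destruction, and the protein still has to be remade.

In C. elegans, kinesin-1 stays low for a day or more after auxin, and swimming can first fail in that period while crawling recovers. I can't assume that your neurons share those timings, but weak bursting might simply be the late effect of motor loss. You could be blaming the return of a protein that hasn't returned.

A function intact at washout can still fail from the original depletion, so establish its delay first. Keep sister cultures of the same age on continuous auxin and record from about 1 to 24 hours, continuing through your last washout time point. Measure the motor and bursting in pulsed cultures at washout and 24 and 48 hours later. If this is a delayed effect, bursting should also weaken under continuous auxin, and the motor should have stayed low in pulsed cultures for about that long. Your explanation becomes worth pursuing if the decline accompanies protein return and is absent under continuous exposure.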